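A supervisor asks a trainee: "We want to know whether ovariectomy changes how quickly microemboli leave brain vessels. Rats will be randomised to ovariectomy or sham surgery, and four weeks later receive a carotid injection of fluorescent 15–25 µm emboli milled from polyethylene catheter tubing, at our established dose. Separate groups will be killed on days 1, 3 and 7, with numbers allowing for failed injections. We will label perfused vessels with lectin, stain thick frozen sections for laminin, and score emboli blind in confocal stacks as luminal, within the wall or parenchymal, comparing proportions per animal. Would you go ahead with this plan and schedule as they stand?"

The first issue is whether these particles can leave vessels at all. Polyethylene cannot be dissolved by fibrinolysis, but extravasation does not require digestion: endothelium can envelop an embolus and pass it outwards through the wall, and this occurs with inert plastic particles as well as clots. Their persistence is useful because loss by lysis cannot masquerade as passage. Milled fragments are irregular and may move at different rates from spheres, but both randomised groups receive the same material at an established dose.

The schedule must then cover the period of movement. From recollection of rodent work with plastic microspheres, particles of about this size begin to extravasate within days, with an appreciable fraction outside by a week. Applying that timing to milled polyethylene is an extrapolation. Even so, days 1, 3 and 7 should span early lodging and partial clearance, and the intramural category will register progress if complete passage is slower. Comparing rates does not require every embolus to finish. Four weeks is also ample for ovarian hormone withdrawal to be established.

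A blocked vessel may receive no lectin, making a luminal embolus look extravascular. Laminin addresses this by outlining the basement membrane regardless of perfusion, while confocal stacks of thick sections show which side of it a particle occupies. Frozen sectioning also avoids the hot wax and solvents that could disturb the particles or their dye.

Ovariectomy might alter cerebral flow and hence the number of emboli delivered. Proportions per animal largely remove that difference and avoid treating particles as independent replicates, and day 1 provides an early reference. Blind scoring and the allowance for failed injections cover the remaining practical concerns.

The residual risk is that passage proves slower than the recalled timing suggests, and the intermediate scoring category makes that tolerable. The plan and schedule can go ahead as they stand.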